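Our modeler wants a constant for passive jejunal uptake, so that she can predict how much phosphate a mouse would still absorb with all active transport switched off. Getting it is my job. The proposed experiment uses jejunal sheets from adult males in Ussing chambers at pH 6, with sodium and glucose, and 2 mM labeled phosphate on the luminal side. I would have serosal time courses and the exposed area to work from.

The natural first move is to divide absorptive flux per unit area by 2 mM and send her the answer. But under these conditions more phosphate crosses toward the serosa than crosses back down an equal, opposite gradient. Simple diffusion at zero voltage has no preferred direction. My constant would be too large, and her model would exaggerate the absorption that remains.

At 70 mM the two directions are similar, so that gradient suits a passive measurement. It lies above normal luminal levels, though, and cannot itself tell her the passive share in a living mouse.

For a value at 2 mM, I need neighboring sheets clamped to 0 mV, with both phosphate and label moved to the serosal side in one. Should absorption still be higher, I will repeat without sodium. If the gap closes, passive permeability is reverse flux per unit area divided by donor concentration. If it stays, those runs yield only total permeability.

I will send her the 70 mM constant, marked with its conditions, and add a passive 2 mM value only once the directions agree.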